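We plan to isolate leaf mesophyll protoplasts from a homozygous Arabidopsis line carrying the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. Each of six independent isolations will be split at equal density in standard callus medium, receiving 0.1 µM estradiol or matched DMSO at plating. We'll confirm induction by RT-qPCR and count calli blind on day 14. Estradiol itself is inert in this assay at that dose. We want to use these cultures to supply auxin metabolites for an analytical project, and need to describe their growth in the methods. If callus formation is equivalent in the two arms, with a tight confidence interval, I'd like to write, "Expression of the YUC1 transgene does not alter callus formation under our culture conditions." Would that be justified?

Your sentence needs a fair comparison, a precise result, and arms that represent the presence and absence of transgene expression. Splitting six independent isolations at equal density, matching the DMSO and counting blind take care of fairness, given that estradiol itself is inert. A tight interval around no difference would supply the precision.

Standard callus medium normally contains auxin, which could mask the effect of making more. That would limit a general claim about YUC1, but your phrase "under our culture conditions" already covers it.

What remains is whether the DMSO arm lacks expression. Calling XVE inducible does not establish that it is silent without estradiol. Basal expression depends on the insertion site and cell state, and nothing you describe shows that it is absent in this line's protoplasts. RT-qPCR confirmation of induction shows that transcript levels rise, but even a large rise can start from an active baseline. Because YUC1 is an enzyme in the synthesis of a potent hormone, a little expression over 14 days could already shift callus formation, with further expression adding nothing. Your arms would then match even though the transgene affected both. This is only a risk, but your design cannot distinguish it from no effect.

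Separating the two would take a matched line without the transgene. However, you only need to describe the growth of cultures supplying metabolites, and narrower wording does that without extra work.

Keep the experiment as planned and, if induction and equivalence are confirmed, replace your sentence with: "Estradiol induction of YUC1 did not alter callus formation at day 14 relative to DMSO-treated cultures of the same line under our culture conditions." Give the estimated difference and its confidence interval alongside it.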